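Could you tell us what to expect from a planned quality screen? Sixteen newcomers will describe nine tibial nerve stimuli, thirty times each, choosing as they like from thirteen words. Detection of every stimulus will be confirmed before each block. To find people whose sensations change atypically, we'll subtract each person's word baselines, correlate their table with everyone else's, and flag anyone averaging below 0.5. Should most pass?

Stimuli slipping below threshold would ordinarily be my first concern, but your detection checks cover that.

However, the screen judges people by whether their responses fall in the same categories as their neighbors'. Where categories are a matter of personal preference, an unusual way of reporting looks just like an unusual experience.

Someone who says "prickling" wherever others say "tingling" will lose correlation despite following every transition. Baseline subtraction only shifts each word's level, and can't transfer a change from one word to another. I can't predict the number, but you could flag many ordinary participants, possibly most.

Screen on distances between stimuli within each person's own responses. Give each table its own principal component analysis, centered but not standardized, keep 95% of the variance, and extract the 36 unique Euclidean distances. Correlate these with every other participant's. Before calling a low scorer atypical, check that their distances reproduce between random halves of their trials.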